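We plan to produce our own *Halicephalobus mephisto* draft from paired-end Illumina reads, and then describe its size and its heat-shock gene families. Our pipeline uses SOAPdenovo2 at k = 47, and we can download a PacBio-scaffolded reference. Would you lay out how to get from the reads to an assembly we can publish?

Most people would run the pipeline, look at N50 and BUSCO, and delete the small contigs. That fails here. SOAPdenovo2 shatters this genome at k = 47, and at 23 and 63 too. At a 200 bp cutoff, expect about one and a half times the reference length, with roughly 5–10% of the reference absent. Cutting at 1 kb leaves too little sequence and sacrifices real genes. N50 and BUSCO completeness will look poor without showing the inflation, and BUSCO duplication doesn't rise with this assembler.

1. Make several assemblies. Include Platanus 1.2.4 with starting k = 21, u = 1 and steps such as 5, 10 and 20. Avoid a step of 1, which also shatters this genome.
2. Tabulate total length at both 200 bp and 1 kb. Most of the false surplus sits between them.
3. Count k-mers in the raw reads and give the histogram to GenomeScope. Expect heterozygosity of around 1%.
4. Map the reads back to every assembly with BWA-MEM, call SNPs with BCFtools, and divide the SNP count by the length of that assembly.
5. Discard any assembly that contracts sharply and has a SNP rate far beneath GenomeScope's. Replace it using another setting or assembler. This decision matters most. Don't try to rescue it by purging supposed alleles, because separately assembled alleles are only one possible source of the signal.
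6. Inspect the heat-shock regions in your chosen draft, since contiguous assemblies can still distort gene families. Match them to the reference at 98% identity, trying about 80% to look for collapse. Greater length with reduced depth and heterozygosity suggests expansion, and the opposite suggests collapse. Confirm that the reference genes are present as well, because genes can vanish with little change in either signal.

Publish the size of a draft that passes step 5, and report family counts once you have compared those regions with the reference.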